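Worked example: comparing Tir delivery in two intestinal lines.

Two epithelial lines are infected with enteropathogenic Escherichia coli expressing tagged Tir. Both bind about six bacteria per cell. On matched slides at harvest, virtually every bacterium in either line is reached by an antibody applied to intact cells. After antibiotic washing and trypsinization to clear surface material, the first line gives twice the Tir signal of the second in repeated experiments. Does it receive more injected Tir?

A protease-protected band can mislead when one host line engulfs more bacteria than the other. Effector within those bacteria, or secreted by them, escapes digestion just as injected effector does, and equal binding gives no warning of it.

Here, however, the antibody reaches virtually all the bacteria without permeabilization, so they are outside the cells. This holds for both lines at the time of harvest. There is no appreciable internal population to supply the extra signal, and the ordinary analysis applies.

Quantify the Tir bands within the linear range of detection and subtract the local background. Divide each value by its host loading control. Calculate the ratio between lines within each independent experiment, and summarize those ratios with a geometric mean and confidence interval. Since binding is equal, it needs no further adjustment.

The reasonable conclusion is that the first line receives about twice as much Tir from surface bacteria, for this strain and infection time. No further uptake experiment is needed to report it.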